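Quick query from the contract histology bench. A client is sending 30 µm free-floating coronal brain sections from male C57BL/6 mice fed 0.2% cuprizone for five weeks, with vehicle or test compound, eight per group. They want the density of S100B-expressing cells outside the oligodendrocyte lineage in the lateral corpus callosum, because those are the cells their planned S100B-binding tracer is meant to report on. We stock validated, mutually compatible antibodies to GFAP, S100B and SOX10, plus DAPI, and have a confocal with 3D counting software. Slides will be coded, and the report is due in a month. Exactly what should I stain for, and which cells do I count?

Start with how the client has defined the cells: they contain S100B and lie outside the oligodendrocyte lineage. S100B is often called an astrocyte marker, but oligodendrocyte lineage cells can express it too. After five weeks of cuprizone, mature oligodendrocytes are depleted and precursors are repopulating the region, so counting S100B alone could confuse a treatment effect on repair with the effect they want.

SOX10 handles this because it marks the lineage from precursor to mature cell. It is also nuclear, which makes it easy to assign to a particular cell body. Dying oligodendrocytes might lose the signal, but most of that death occurs earlier, and requiring an intact nucleus excludes the remnants.

You might be tempted to require GFAP as well. Think about what that would do: it would discard S100B-positive cells with little GFAP, although the tracer could still bind them. GFAP also changes with astrocyte reactivity, so a compound that calms astrocytes could appear to remove cells. It adds nothing to the requested definition.

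Next, consider the tissue itself. Demyelinated callosum is crowded with microglia containing debris that can fluoresce, but those granules look different from S100B filling a cell body. A neighbouring astrocyte process can also appear to belong to the wrong nucleus, which your confocal stacks will resolve. Antibody penetration is normally adequate in 30 µm free-floating sections, the antibodies are validated, and coded slides protect against biased scoring. None of this calls for extra reagents.

Stain for S100B and SOX10, with DAPI. In matched regions of lateral corpus callosum, count in 3D every cell with an S100B-positive body around an intact, DAPI-positive, SOX10-negative nucleus. Report cells per cubic millimetre, with one value per mouse. I am confident that this measures the population the client asked for.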